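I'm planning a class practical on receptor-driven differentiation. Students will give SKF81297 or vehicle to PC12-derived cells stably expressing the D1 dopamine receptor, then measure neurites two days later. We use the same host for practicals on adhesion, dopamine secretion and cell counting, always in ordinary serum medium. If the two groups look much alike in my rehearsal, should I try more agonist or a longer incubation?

Before changing either, notice that your students will be supplying a signal that the material can supply for itself. A comparison like that is really between some stimulus and more, and it understates what the stimulus does. Legume researchers meet this when their standard feed contains a little nitrate. It can already turn down genes for the oxygen carrier in root nodules, making a deliberate dose look less effective.

Your background dose is probably the dopamine from your secretion practical. Once these cells carry D1, they put out neurites in ordinary medium, even as a stable line. The class could conclude that the receptor does nothing just when it is working in both groups. Neither more drug nor more time would bring the control down.

If the vehicle wells are full of neurites, change the preparation. Passage and plate the cells in 10 µM haloperidol, which blocks D1 at that concentration. A day after plating, wash it out thoroughly. Have students add 10 µM SKF81297 or vehicle, both in medium containing 10 µM reserpine to empty the dopamine stores, and compare neurite length per cell at 48 hours.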